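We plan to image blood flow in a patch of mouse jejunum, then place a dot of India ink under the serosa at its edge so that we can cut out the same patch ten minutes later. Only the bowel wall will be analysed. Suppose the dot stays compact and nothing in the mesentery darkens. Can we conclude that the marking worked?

A label that goes nowhere can deceive when its movement is supposed to reveal a flow, since its own immobility gets read as an absence of flow. India ink causes exactly that mistake in mapping mouse gut lymphatics. Like graphite, it fails to drain visibly, whereas Chinese calligraphy ink reaches the node in seconds and 2% blue dyes spread too broadly.

The mistake needs a conclusion that depends on transport, however, and yours has none. Your ink only records a position, and the pale mesentery has no bearing on that.

So yes, a compact dot means that the marking worked. Keep your India ink, find the dot, and excise the patch beside it as planned.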